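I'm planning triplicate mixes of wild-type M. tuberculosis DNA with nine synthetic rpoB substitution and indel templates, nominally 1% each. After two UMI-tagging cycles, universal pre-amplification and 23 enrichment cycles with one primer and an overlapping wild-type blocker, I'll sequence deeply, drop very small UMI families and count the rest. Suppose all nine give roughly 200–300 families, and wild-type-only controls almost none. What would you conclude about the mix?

If I called this mix balanced and turned out to be wrong, where would the error have hidden? Clean wild-type controls tell me that false variant families are rare, but say nothing about real molecules that went missing.

My first suspect is the blocker. Different substitutions and indels destabilise it by different amounts, and over 23 cycles that could produce very different read counts. But the UMIs are attached before enrichment, so better escape makes families larger without making more of them. Bias reaches the count only if a weakly enriched variant's families fall below the size cutoff, or if errors in heavily read UMIs survive as extra families. Deep sequencing limits the first, and dropping tiny families limits the second. To mislead me here, those effects would also have to offset unequal inputs so neatly that all nine landed within about 1.5-fold of one another. That seems unlikely, and family-size distributions sitting well above the cutoff would confirm it from the existing data.

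The other blind spot is tagging, since an untagged molecule is never counted. The variants share a locus and tagging primers, so they should convert similarly. Short synthetic templates might convert somewhat differently from GC-rich genomic DNA, but that would shift all nine together relative to wild type. Since the blocker suppresses wild-type families, I also wouldn't use those as the denominator.

I would conclude that all nine variants are present, detected well above background, and at roughly equal abundance, as intended. Counting noise alone is about 6% at 250 families, and ordinary quantification and pipetting differences readily explain the remaining spread. The result is consistent with 1% each, although confirming that absolute fraction requires the input genome copies and the tagging yield, allowing for both strands.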